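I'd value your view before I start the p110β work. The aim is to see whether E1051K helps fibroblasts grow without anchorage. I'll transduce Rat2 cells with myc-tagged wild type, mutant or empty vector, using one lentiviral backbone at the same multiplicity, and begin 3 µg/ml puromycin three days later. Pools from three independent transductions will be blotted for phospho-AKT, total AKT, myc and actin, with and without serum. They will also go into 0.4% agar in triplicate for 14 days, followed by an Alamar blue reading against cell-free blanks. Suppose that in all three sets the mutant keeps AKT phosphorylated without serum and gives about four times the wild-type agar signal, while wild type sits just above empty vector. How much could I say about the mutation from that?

My first thought is protein dose, since equal multiplicity doesn't guarantee equal expression. Pools average over many integration sites, though, and these constructs differ by one codon, so I'd roughly expect levels within twofold. Stable p110β also needs p85, which limits accumulation. Wild type barely exceeds empty vector, so even doubling its small increment would fall far short of a fourfold signal. Dose would need a large, consistent imbalance or a sharp threshold across three transductions, and your myc blot would show whether the mutant was more abundant.

Next I wonder whether the Alamar blue could run out. A fourfold difference takes only two extra doublings in 14 days, which is modest for cells that divide roughly daily when attached. Colony-rich wells might exhaust the dye during a long incubation, but that would shrink the difference. Surviving, nondividing cells would raise the control signal and shrink it too.

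Could the mutant simply reduce more dye per cell? PI3K signalling does increase cell size and metabolism, but I'd guess by tens of percent, perhaps twofold, making it an unlikely explanation for the whole effect. A look at the colonies before adding dye would confirm growth.

With comparable myc bands, I'd conclude that E1051K is a gain-of-function mutation that sustains AKT phosphorylation without serum and promotes anchorage-independent growth in Rat2 cells relative to wild type. I'd report the fourfold figure as viable-cell signal. It wouldn't yet establish tumour formation, an effect at endogenous expression, or that the growth depends on AKT.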